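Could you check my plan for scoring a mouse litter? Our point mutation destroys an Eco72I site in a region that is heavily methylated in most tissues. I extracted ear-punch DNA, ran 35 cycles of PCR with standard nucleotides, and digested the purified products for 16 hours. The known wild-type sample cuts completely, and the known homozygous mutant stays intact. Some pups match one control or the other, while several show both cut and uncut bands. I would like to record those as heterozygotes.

The detail that matters is the PCR before the digest. Amplification with standard nucleotides does not copy methyl groups, so essentially all the DNA on your gel is unmethylated, whatever its state in the ear.

Methylation would complicate the reading if you digested genomic DNA directly. A site methylated on both strands resists Eco72I, while one methylated on either strand alone can be very roughly half cut in a long digest. Two kinds of band could then arise without any sequence difference. Here the original genomic strands are a negligible share of the product, so you need no methylated standards or correction.

Score the litter in the usual way:

1. Confirm that the no-template reaction is blank and that the wild-type control cuts completely in each run.
2. Record pups with only cleavage products as wild type.
3. Record pups with only full-length product as homozygous mutant.
4. Record pups with both as heterozygous.

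Your controls already behave as they should, so go ahead and enter the mixed-pattern animals as heterozygotes.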